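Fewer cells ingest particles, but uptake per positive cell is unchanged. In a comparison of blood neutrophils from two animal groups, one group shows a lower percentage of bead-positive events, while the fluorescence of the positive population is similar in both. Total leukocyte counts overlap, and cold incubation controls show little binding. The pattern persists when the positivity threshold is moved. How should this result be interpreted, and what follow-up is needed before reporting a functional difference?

The result suggests that a smaller fraction of the gated cells is phagocytosing, while those that respond take up a normal load. The threshold and cold controls make a gating cutoff artefact or simple sticking unlikely, but they do not establish a neutrophil defect.

Check cell composition first, because similar total leukocyte counts can conceal different differentials. Eosinophils, immature neutrophils or dying cells in the gate would all dilute the positive fraction. Repeat with a species-validated neutrophil marker, a viability dye plus annexin V to catch early apoptosis, and smears, ideally examining sorted bead-negative cells. Check whether one group's blood waited longer, since neutrophils can become apoptotic within hours. In cattle this happens even in chilled blood, so start any isolation within about three hours. For other species, compare fresh and held tubes.

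Next, consider bead availability and opsonisation. Standardise beads per neutrophil, for example at 10:1, and compare washed cells in pooled serum with cells in their own serum. A difference that follows the serum points to opsonins or inhibitors. Then try 5:1 and 25:1 at 15, 30 and 60 minutes. Catching up indicates slower uptake, whereas a persistently lower plateau supports a poorly responsive subset.

Confirm internalisation by imaging or a validated quench, since cold controls can underestimate surface binding at 37°C. Also inspect the bead peaks, because if most positive cells contain one bead, similar fluorescence says little about capacity.

Run both groups together and treat the animal as the replicate. Until those checks hold, report "a lower proportion of bead-positive cells, with similar fluorescence per positive cell."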